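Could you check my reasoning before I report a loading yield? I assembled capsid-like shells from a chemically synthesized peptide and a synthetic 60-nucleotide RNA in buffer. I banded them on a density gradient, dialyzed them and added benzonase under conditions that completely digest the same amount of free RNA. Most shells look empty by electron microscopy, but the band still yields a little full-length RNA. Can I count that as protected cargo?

The usual approach counts nuclease-resistant RNA in the band as cargo, which overestimates loading when cellular complexes travel with the shells and bring their own RNA. Preparations from lysates therefore need a matching gradient fraction from capsid-free cells.

Your peptide and RNA were both made chemically, so no cellular complexes ever entered the tube. Go ahead with the ordinary calculation. Divide the mass of RNA recovered after digestion by the mass added to the assembly, correct for any aliquots removed, and report that as your recovered yield of protected cargo.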